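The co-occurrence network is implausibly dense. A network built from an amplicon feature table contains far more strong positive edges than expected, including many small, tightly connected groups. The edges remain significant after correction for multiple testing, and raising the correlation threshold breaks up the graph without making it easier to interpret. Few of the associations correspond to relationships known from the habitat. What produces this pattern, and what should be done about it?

The likeliest cause of the small, tight groups is that one organism appears as several features, through differing rRNA copies, untrimmed primers or residual errors. Remove primers, then classify the sequences within each group and BLAST them against whole genomes. Ratios alone can mislead, since separate organisms can track closely and true copies can drift as strains change. Merge covarying variants found in one genome, and keep clearly different taxa separate. Clustering at 98 to 99% identity is a provisional fallback where genomes cannot decide, so compare both networks.

The wider density usually comes from shared zeros, uneven depth and compositional data. Rare features found in the same few samples correlate almost perfectly, which scatterplots of a dozen strong edges will quickly reveal. Keep features present in at least 20% of samples and use SPIEC-EASI, which handles compositionality and reduces indirect edges.

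Sample structure is the other main cause, since taxa sharing a site, pH preference or extraction batch covary without interacting. If edges vanish within groups, analyse those groups separately or include the covariates, as FlashWeave allows. Remove any cluster that is prominent in the blanks and behaves like reagent contamination.

Multiple testing correction and higher thresholds cannot help, because these correlations are systematic and often the strongest present. Rebuild after the fixes, keep edges recovered in about 80% of subsamples, and treat them as hypotheses. With fewer than roughly 25 to 30 independent samples, ordination and differential abundance will be more trustworthy.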